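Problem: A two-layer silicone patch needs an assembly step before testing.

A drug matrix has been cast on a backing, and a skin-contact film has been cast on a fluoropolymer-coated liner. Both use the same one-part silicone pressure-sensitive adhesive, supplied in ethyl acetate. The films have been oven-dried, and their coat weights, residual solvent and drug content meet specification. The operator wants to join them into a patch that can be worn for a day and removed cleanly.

Most people would first press the two dried films together with a roller, and that is the right choice here.

Lamination causes trouble when a two-part soft silicone gel is cured by itself and then placed on an acrylic matrix. The set gel anchors poorly and may remain on the skin, so that pairing calls for curing the liquid directly on thoroughly dried acrylic. In this patch, both films are the same one-part pressure-sensitive silicone. There is no boundary between gel and acrylic, and the dried adhesive can still flow enough to bond to itself.

Assemble the patch as follows.

1. Allow both films to reach room temperature, and set aside any areas with dust, streaks or crystals.
2. Fix the backed matrix to a smooth plate with the sticky side exposed.
3. Touch the leading edge of the contact film to the matrix. Hold the remainder clear, because the surfaces cannot readily be repositioned once they meet.
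4. Lower the film gradually under a rubber roller, then make a second pass with steady pressure. No curing step is required.
5. Leave the sheet until the next day so that contact can develop fully.
6. Keep the fluoropolymer-coated liner in place and die-cut to size. Avoid substituting ordinary siliconized paper, to which this adhesive can stick strongly.
7. Run the routine peel check, including samples left on the test surface for the intended wear time. The patch should lift as one piece.
8. Confirm content and release on the assembled product.

If bubbles appear, slow the roller and check that its pressure is even across the width. If the adhesive strings or leaves residue, check whether the drug or an excipient has softened it, and whether the matrix is anchored to the backing. Once the routine checks pass, laminate the remaining sheets in the same way.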